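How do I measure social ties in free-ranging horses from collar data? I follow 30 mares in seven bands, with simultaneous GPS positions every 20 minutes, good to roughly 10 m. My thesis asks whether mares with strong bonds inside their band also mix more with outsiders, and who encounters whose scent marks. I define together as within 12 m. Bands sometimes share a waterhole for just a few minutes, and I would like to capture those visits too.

The standard answer is to reconstruct every mare's path and replace the raw counts with predicted ones. Its flaw is that it can weaken the very bonds you are studying. Fitted paths need not touch the fixes, and each is estimated without reference to the other mares. With error near 12 m, small shifts separate recorded neighbours. Strangers have little to lose, but band-mates may lose more than they gain.

Start by fitting a continuous-time movement model for each mare and predicting at the same minutes for all. See how far the fits move the fixes relative to 12 m.

Score pairs of positions as w = f(distance) × g(lag), setting f to one inside 12 m and zero beyond. Use only simultaneous positions for company. For scent, take g = exp(−lag/T), with T the average lifetime of a mark, and score A following B separately from B following A.

Reduce the minutes to 20-minute blocks, so daily rates are comparable with raw ones. A block can come out empty even when a single close minute would suffice, since a displaced path tends to stay displaced.

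Now make the table that matters most, with one row per pair showing both rates. Total the new, vanished, stronger and weaker ties, inside bands and across them. Look up the modelled distance whenever the collars put two mares together. A network with more links can hide weaker ones.

Keep the reconstruction for locating occasional waterhole meetings, and present both rates wherever band contacts were erased. Modelling mares jointly is an option, though an unproven one.

Finally, rerun with 6 and 18 m and alternative fits. Accuracy for cohesive groups is not established, so subsample detailed or simulated band tracks to your schedule and measure missed and spurious meetings.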